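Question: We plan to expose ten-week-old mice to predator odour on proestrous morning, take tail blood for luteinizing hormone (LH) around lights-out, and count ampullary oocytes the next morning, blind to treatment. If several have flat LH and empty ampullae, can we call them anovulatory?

Best answer: You would be judging a passing event from one late observation. Whatever happens early and then clears tends to be undercounted that way. Plant biologists meet this when rapamycin slows roots for only a day or two, possibly because it precipitates, and final root length hides much of the inhibition.

In your case, what clears is the ampulla, which holds oocytes only for a while. Some stressed mice with flat evening LH have oocytes further along, apparently from early ovulation. You would label them anovulatory and overstate blockade. The evidence is thin and the frequency varies, so measure it in your own animals.

Those two negatives therefore don't establish failure to ovulate. Take both oviducts intact 16 to 17 hours after the expected LH peak, and check that controls have swollen ampullae containing oocytes. When an ampulla is empty, tease apart the whole oviduct, recording position as well as number. If both sides are empty throughout, write "no ovulation detected by collection", since a later one remains possible.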